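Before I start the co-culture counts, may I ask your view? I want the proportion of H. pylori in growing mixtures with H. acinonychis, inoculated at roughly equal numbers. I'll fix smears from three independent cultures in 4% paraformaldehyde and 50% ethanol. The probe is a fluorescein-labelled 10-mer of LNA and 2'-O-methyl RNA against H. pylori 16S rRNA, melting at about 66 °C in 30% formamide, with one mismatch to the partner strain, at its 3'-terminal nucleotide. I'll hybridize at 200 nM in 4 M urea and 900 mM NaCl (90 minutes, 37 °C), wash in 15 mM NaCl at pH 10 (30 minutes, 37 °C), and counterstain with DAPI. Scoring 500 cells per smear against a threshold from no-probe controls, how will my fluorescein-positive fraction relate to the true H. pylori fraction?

I start with what separates the two targets, which is a single base at the very end of the probe. A central mismatch in a short LNA probe can be strongly destabilising because it disrupts stacking on both sides. A terminal one leaves nine consecutive pairs intact, at a position that already frays, so I would expect it to cost only a few degrees of melting temperature.

Is that enough under these conditions? The matched duplex melts at about 66 °C even in 30% formamide, and 4 M urea is a roughly comparable denaturant. Hybridizing at 37 °C in 900 mM salt therefore leaves a margin of something like 25 to 30 degrees. The mismatch would have to consume most of that to prevent binding, so at 200 nM I expect both species' ribosomes to be well labelled.

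Could the wash rescue it? Low salt and pH 10 do destabilise duplexes appreciably, although the urea is now gone. But the wash would have to land in the narrow window where the nine-pair duplex dissociates and the ten-pair one survives, and nothing suggests it has been tuned to do so. Even somewhat dimmer H. acinonychis cells would count as positive, since a no-probe threshold only excludes autofluorescence. Missing some poorly permeabilised cells should be a much smaller error in growing cultures.

I expect your fluorescein-positive fraction to overestimate H. pylori badly, probably approaching all DAPI-stained cells when the truth is about half, and to change little as the mixture shifts. Before counting, I would run pure cultures of each species through this protocol. I would then redesign the probe to place a mismatch centrally, using 23S rRNA if necessary, add an unlabelled competitor matching H. acinonychis, and tune the stringency. Set the threshold from probed H. acinonychis and check it on known mixtures.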